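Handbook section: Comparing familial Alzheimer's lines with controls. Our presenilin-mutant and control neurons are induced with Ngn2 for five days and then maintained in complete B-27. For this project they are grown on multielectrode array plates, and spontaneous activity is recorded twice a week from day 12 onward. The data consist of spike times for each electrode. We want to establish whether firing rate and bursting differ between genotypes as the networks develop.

Antioxidants in the medium can obscure respiratory and oxidative-stress differences in young presenilin-mutant neurons, which is why those assays call for B-27 minus antioxidants from day 5. This project measures electrical activity, so the standard procedure applies.

1. Keep all lines in complete B-27, because it is suitable for recording and supports survival over several weeks.

2. Distribute genotypes across each plate at equal density, since position and cell number influence firing.

3. Record at a fixed interval after feeding, once the plate has settled at 37 °C, because handling temporarily alters activity.

4. Apply identical spike and burst criteria throughout, so that analysis settings cannot create a difference.

5. Check electrode coverage and maturation markers, because sparse or immature cultures fire less.

6. Compare genotypes across independent differentiations, as wells from one batch share its quirks.

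Anyone extending the project to respiration should know that laboratories disagree about the masking effect, and should pilot both supplements side by side through day 20.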